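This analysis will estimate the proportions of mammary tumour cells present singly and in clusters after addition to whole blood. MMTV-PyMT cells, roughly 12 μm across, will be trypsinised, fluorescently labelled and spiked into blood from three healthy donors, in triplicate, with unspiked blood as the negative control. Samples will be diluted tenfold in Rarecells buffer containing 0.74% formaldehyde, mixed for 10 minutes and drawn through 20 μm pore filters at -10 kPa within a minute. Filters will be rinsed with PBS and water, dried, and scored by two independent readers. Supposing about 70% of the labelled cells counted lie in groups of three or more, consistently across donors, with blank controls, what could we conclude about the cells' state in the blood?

A result of 70% would describe the cells retained on the filter, and would not show that most tumour cells in the blood were clustered. The true proportion could be far lower.

The deciding question is whether single cells are captured as efficiently as groups. Losing only the smallest few would matter little, but a 20 μm pore is much wider than a typical 12 μm cell. Most single cells, and many doublets, will pass through during suction and rinsing, even if stiffened by formaldehyde, while larger groups will be preferentially held. As a rough illustration, if only 10% of cells were in groups, and the filter retained all of those and 5% of the rest, about 70% of the counted cells would be clustered.

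Agreement between donors, replicates and readers cannot reveal this bias, because every filter selects in the same way. Blank controls show only that blood contributes no labelled objects.

To estimate the proportions, we will therefore use pores of about 8 μm, check recovery with a known number of single cells, and compare the counts with direct imaging of an unfiltered aliquot. We will also score the suspension before spiking, so that groups remaining after trypsinisation are not attributed to contact with blood. Any results from the 20 μm filters will be reported only as evidence that some clusters were recovered, expressed relative to the number of cells added.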